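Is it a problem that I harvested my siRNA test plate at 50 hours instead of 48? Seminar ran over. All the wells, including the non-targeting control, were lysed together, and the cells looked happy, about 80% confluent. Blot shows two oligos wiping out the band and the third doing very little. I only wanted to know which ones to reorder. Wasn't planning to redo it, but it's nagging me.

No, that's not a problem, and there's no need to redo it. The 48-hour mark is a convenient convention, and knockdown usually changes very little over two more hours. Your control was lysed at the same time as everything else and the cells were healthy, so the comparison holds.

Reorder the two oligos that wiped out the band, and write 50 hours in your notebook.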